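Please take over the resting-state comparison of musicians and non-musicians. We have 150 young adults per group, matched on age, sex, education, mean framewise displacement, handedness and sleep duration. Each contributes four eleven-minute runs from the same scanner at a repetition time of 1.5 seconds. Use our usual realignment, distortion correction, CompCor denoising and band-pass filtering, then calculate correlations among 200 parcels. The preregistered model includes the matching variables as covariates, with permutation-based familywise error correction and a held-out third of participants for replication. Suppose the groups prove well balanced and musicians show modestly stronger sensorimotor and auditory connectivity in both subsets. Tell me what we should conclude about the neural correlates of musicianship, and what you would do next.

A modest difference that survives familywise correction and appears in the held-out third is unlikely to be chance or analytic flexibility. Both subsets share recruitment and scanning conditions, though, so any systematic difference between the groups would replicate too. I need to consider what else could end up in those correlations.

Head movement is an obvious candidate, and I should ask what is lost when forty-four minutes of it are reduced to a mean. That number says nothing about whether movement comes in bursts, follows a rhythm or persists from frame to frame. Each could leave a different residue after denoising. Trained breathing or habitual tapping might alter these patterns in musicians without changing the average, although that is only a suggestion.

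Before writing up, I would extract measures of variability, skewness, peak size, spectral balance and persistence from every displacement trace. After averaging across runs and standardizing, I would compare the groups and refit the model with the main principal components, retaining enough that the features cease to predict residual connectivity. I would report this exploratory estimate beside the preregistered one, remembering that adjustment can also remove real trait variance. Until then, our conclusion is a replicated connectivity difference at similar average displacement, which may be neural but does not yet exclude motion or establish plasticity.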